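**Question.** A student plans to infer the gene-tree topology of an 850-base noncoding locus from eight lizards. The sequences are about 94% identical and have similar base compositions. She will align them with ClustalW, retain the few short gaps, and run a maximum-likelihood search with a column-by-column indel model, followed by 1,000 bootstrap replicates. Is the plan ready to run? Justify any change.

**Model answer.** Saturation is the familiar worry with noncoding DNA, but at 94% identity few sites will have changed repeatedly.

More important is that one inference is stacked on another, and the second accepts the first as certain. In any such chain, consistent errors made early are interpreted later as real events. A method that excels on perfect input may therefore lose its superiority in practice.

The first inference here is the alignment. ClustalW tends to shorten it by replacing gaps with mismatches between unrelated bases. The indel model requires all bases in a column to be homologous and allows no more than one insertion, so it can account for these columns only with incorrect histories. The student would credit her tree with extra reliability that it probably lacks, and bootstrapping would merely resample the same columns.

High identity and sparse, short gaps do not prevent this. At about 94%, ClustalW can remove the model's whole advantage for topology and leave it slightly behind treating gaps as missing. Since topology is her aim, she should switch to gaps as missing before running, expecting a modest and uncertain edge. Were relative branch lengths wanted too, the indel model could still improve the normalized branch score by about a tenth.

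To make a case for her original choice, she should simulate similar families, strip their gaps and realign them with her own settings. She should then run both methods on both versions, and keep the indel model for topology only if it wins convincingly on the realigned data.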